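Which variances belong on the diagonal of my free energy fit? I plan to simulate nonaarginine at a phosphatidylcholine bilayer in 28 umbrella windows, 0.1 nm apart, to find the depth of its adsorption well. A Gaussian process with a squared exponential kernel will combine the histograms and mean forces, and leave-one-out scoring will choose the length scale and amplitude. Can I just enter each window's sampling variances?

Let the fit estimate them. In this setup, learning the kernel with noise pinned to simulation statistics collapses the length scale, and you should expect about six times the profile error.

Put an unknown σf² on the diagonal for all histogram values and an unknown σd² for all forces. Try broad priors on the logarithms of σf, σd, length scale and amplitude, permitting noise well above your sampling errors. Add the log priors to your leave-one-out score and sample all four with the No-U-Turn sampler. Read the well depth from the profile averaged over those draws.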